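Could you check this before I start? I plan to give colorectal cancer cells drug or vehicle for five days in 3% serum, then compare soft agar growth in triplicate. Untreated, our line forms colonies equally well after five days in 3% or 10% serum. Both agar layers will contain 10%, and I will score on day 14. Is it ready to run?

Yes, although a lean period before a rich assay usually makes me pause, because deprivation can go on limiting cells after it ends. LS174T, for instance, barely forms colonies after five days in 3% serum, so survivors can appear to have acquired something the parents normally possess.

For that to mislead you, preculture serum must affect your untreated baseline. You say that it does not, at precisely your concentration and duration.

Your matched pair is therefore sufficient. Harvest both arms identically, plate equal viable numbers, and calculate colonies per viable cell plated. Report the drug's effect as treated minus vehicle efficiency.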